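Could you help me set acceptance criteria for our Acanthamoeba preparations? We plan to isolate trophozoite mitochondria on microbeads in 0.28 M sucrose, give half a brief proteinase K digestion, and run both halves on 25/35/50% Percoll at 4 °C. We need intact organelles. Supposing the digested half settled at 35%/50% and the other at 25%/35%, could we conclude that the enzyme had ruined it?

Your criterion treats buoyancy as a property of the organelle alone, although one sample has had its exterior stripped. Anything that travels with attached material bands at the density of the combination. Removing a light companion makes it sink without any injury to the particle itself.

Here the companions are probably membrane fragments from other organelles, released when the enzyme cuts the connecting proteins. That explanation hasn't been tested directly, but reading depth as damage could have you rejecting good preparations one after another.

Brief proteinase K treatment moves Acanthamoeba mitochondria from 25%/35% to 35%/50% while leaving both membranes intact, and microbeads don't affect which interface they reach. The pattern you describe is therefore the expected one, though it can't certify a particular batch. Collect about 2 mL at each interface, dilute with 12 mL of isotonic buffer, and pellet at 15,000 g for ten minutes. Compare organelle markers, and accept the lower band as intact if electron microscopy shows both membranes or intermembrane-space proteins remain protected from protease.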